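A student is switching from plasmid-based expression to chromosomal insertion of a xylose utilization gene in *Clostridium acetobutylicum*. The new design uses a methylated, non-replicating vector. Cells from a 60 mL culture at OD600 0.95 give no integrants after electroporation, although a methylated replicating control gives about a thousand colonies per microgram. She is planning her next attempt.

**Why is simply repeating unlikely to work?** Integration requires both uptake and rare recombination, and cells harvested this late may transform too poorly to yield any.

**What should she change?** Above all, she should harvest at OD600 0.2–0.25. She should compensate with fivefold more culture, wash twice in chilled anaerobic buffer and resuspend in 1/200 of the starting volume. Even then, she should expect only ten to twenty integrants.

**How will she know it helps?** Reports are inconsistent, so she should compare both preparations using her replicating control, with cell concentration and recovery held constant.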